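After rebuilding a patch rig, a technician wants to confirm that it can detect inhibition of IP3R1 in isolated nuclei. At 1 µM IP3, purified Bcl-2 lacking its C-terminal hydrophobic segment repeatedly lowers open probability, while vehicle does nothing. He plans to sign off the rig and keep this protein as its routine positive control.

**When can a missing anchor mislead?**
It misleads when the protein needs it to act at the membrane. Anchorless Bcl-xL, for example, can give a false negative despite folding properly.

**Does that apply here?**
No. His protein is purified Bcl-2, which inhibits IP3R1 in patches without its anchor, as his recordings confirm. He is making no prediction about a relative or about intact cells.

**How should he proceed?**
He should sign off the rig, note the construct and keep running it alongside vehicle at submaximal IP3. He does not need full-length protein.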